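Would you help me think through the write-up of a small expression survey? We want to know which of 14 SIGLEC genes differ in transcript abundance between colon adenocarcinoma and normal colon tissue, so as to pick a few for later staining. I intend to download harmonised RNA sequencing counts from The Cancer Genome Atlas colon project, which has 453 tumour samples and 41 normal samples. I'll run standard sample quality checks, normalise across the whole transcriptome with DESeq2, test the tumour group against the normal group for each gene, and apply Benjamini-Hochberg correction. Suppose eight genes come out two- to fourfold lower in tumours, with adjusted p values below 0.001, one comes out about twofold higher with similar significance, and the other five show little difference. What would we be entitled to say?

You could say that, in this cohort, nine of the 14 SIGLEC genes differ in bulk transcript abundance between colon adenocarcinoma and normal colon: eight are two- to fourfold lower in tumours, and one is about twofold higher. The other five show little difference. That is a sound basis for choosing staining candidates.

Most tumours have no matched normal sample, so it is natural to wonder whether differences between people could produce the pattern. However, DESeq2 estimates variation among samples and includes it in the test. With 453 tumours and 41 normals, random individual differences largely average out and are very unlikely to produce shifts this large at adjusted p values below 0.001. The donors would have to differ systematically, and by a great deal. The normal samples are adjacent tissue from colon cancer patients in the same project, so both groups come from essentially the same population. Ignoring the pairing that does exist usually just costs a little power.

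In the write-up, give fold changes, confidence intervals and adjusted p values for all 14 genes, and describe the comparator as tumour-adjacent normal colon. Word the result as abundance in tissue, since SIGLECs are expressed mainly by immune cells and your staining will show which cells carry them. I would take forward the increased gene and two or three of the most strongly decreased ones, favouring those with good read counts and reliable antibodies.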